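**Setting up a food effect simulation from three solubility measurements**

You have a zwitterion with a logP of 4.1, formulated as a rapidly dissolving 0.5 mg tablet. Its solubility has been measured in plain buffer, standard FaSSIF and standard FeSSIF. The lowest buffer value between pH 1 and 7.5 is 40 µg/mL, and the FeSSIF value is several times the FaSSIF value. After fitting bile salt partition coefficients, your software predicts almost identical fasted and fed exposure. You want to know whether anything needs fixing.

**Check whether solubility limits fasted absorption.** Divide the dose by the amount that 250 mL of plain buffer can hold at the least favourable pH. Here, 40 µg/mL in 250 mL is 10 mg, so the ratio is 0.05. The whole dose can dissolve twenty times over without any micelles.

**Decide whether the media matter.** Standard FaSSIF and FeSSIF lack fatty acids. When a lipophilic zwitterion depends on micelles to dissolve, coefficients from these media can overpredict fasted exposure and hide part of the food effect. That case calls for matched media with and without oleic acid and cholesterol, with each pair fitted separately. At 0.5 mg, however, even losing all micellar solubilization would leave this dose dissolved.

**Keep the standard coefficients.** Confirm the units, check that the fit reproduces the measured solubilities, and run both prandial states with the usual physiology. Report that no solubility-driven food effect is expected at this dose, although slower gastric emptying may delay the fed peak. Higher FeSSIF solubility adds nothing once all the drug is in solution.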